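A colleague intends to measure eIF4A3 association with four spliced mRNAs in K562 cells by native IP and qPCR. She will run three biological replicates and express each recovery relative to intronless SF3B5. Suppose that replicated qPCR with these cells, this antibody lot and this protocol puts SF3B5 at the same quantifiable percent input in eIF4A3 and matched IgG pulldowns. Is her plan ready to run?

The thing to examine in a plan like this is whether the reference comes down specifically. Intronless RNAs in human cells show class-wide eIF4A3 crosslinking above controls, and a reference that shares in that enrichment lowers every target's score by about the same factor. Because outcomes are inconsistent between laboratories, each reference has to be checked under the conditions in which it will be used.

Her reference meets that requirement. SF3B5 is recovered equally by the specific antibody and IgG, with the same cells, antibody lot and procedure. The comparison is also quantitative, which makes it more informative than a missing band on a gel. Its enrichment factor is about 1, so dividing by it takes no real enrichment away.

For primers working near full efficiency, she should calculate d = Cq_input − Cq_IP for each RNA and report 2^(d_target − d_SF3B5), showing all three replicates. A later change of antibody, cells or crosslinking would call for a fresh comparison. For this experiment, she should proceed with SF3B5.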